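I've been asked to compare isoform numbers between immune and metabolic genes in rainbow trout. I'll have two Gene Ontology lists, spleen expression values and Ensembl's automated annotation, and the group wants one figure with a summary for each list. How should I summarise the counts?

I would be counting what software chose to keep. If software stops keeping records at some number, the richest cases become indistinguishable from those that just reach it, and averages come out low. Here that would take most from whichever list has more isoforms, and I might miss a real contrast.

Ensembl's Atlantic salmon annotation, release 112, ends at ten transcripts per gene, probably for technical reasons. That only gives me grounds to check trout.

I'll first tabulate distinct transcripts for every gene, unfiltered. If the tail dwindles to a few scattered high counts, ordinary summaries will do. If it halts at a low or round number, especially with a pile-up, I'll mark that bin "this many or more" and report each list's share in it. I'll then leave those genes out of both means, and caption the means as applying below the ceiling.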